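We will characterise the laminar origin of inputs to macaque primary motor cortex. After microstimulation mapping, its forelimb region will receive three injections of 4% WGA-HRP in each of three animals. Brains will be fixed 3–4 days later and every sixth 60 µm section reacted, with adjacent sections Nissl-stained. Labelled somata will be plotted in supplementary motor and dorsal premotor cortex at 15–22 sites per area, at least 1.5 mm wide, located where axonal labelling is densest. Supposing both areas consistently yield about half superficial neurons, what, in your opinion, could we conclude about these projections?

The superficial-to-deep ratio became a standard measure in visual cortex, where a clear layer IV separates the two compartments and the ratio tracks an independently supported hierarchy. Your areas are agranular, so it is worth asking which of those properties you need.

For counting, you only need a reproducible boundary. The transition from layer III to the large pyramids of layer V is recognisable in adjacent Nissl sections, and misplacing it slightly might shift the result by several percentage points. Turning a strongly one-sided projection into an even split would require misassigning much of a labelled band, which is unlikely. Reading hierarchy from the ratio demands more. In sensory cortex, an even split suggests a lateral connection, but that calibration cannot be assumed between areas lacking the granular layer that defines feedforward termination.

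I also considered whether choosing sites by axonal label could bias the counts. WGA-HRP travels in both directions, so you are selecting largely for where motor cortex projects back. However, these connections are strongly reciprocal, and dense terminals and labelled somata generally overlap. With 15–22 sites at least 1.5 mm wide, you should sample the main projection well. Even if unsampled fringes held a quarter of the cells and were only 20% superficial, the overall figure would move from 50% to about 43%, leaving the description intact.

I would conclude that both supplementary motor and dorsal premotor cortex project to the forelimb region of primary motor cortex from superficial and deep layers in roughly equal numbers, with no evident difference between the two in their main connection zones. That bilaminar origin is a sound answer to your question. It differs from the strongly one-sided patterns of classic feedforward and feedback pathways, though it does not by itself place the three areas at the same hierarchical level.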